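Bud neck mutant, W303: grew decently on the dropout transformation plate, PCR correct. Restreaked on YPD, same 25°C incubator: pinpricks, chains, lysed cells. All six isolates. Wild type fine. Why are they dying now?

Most likely the YPD itself is the problem. Rich medium isn't always the gentlest condition: in W303, the cytokinesis mutant hof1Δ grows on synthetic medium at 25°C but barely grows on YPD at the same temperature. The reason is unknown, and your mutant may differ, but chains and lysis fit, and W303 carries a defective SSD1 allele that makes cell wall problems worse. Six isolates behaving alike argues against a stray mutation.

Go back to the original transformation plate and streak the same colonies on dropout, synthetic complete, YPD and YPD with 1 M sorbitol, all at 25°C with wild type alongside. Allow five days. Growth on both synthetic plates confirms a medium effect, and sorbitol rescue points to a weak wall or septum. If only the dropout works, suspect that selection is maintaining a plasmid or an extra chromosome carrying a wild-type copy. Check with primers inside the ORF, since correct junctions don't prove the gene is gone.

If they fail everywhere, the deletion may be nearly lethal in W303. Remake it in a diploid and dissect onto synthetic complete at 25°C or slightly below, or cover it with a URA3 plasmid that you can remove on 5-FOA when needed.

Meanwhile, keep them on synthetic medium at 25°C, including patches, crosses and liquid cultures, and freeze stocks in 15% glycerol as soon as they grow. Avoid any big colonies that appear on YPD, as those are probably suppressors.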